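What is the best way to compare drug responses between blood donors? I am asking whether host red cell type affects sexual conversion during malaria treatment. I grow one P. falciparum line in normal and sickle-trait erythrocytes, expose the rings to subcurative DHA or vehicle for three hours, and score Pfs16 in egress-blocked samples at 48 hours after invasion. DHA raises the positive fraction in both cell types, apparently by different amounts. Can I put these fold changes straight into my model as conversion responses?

Get a measure of gametocyte development before fitting anything. Your fold changes could reflect Pfs16 expression alone, because that marker can increase in the cycle of ring-stage DHA exposure while gametocyte output stays flat. Little is known about how general this is, and you cannot assume it cancels between red cell types.

For every donor and treatment, add N-acetylglucosamine once the drug is washed out on day 0. Take total parasitaemia the next day, before rupture. On day 4, read Giemsa films for gametocytes per erythrocyte, including only cells that are plainly D-shaped or elongated. Your response variable is 100 × day-4 gametocytaemia / day-1 parasitaemia. Inspect gametocytaemia itself as well, since a falling denominator can mimic induction.

Check in unblocked cultures that most parasites survive the dose in both cell types, and take later films in case development is slower in one. A gexp02 reporter, if available, helps distinguish early conversion from later death.

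Finally, calculate DHA-to-vehicle ratios for shape and staining from the same cultures. Wherever only the Pfs16 ratio is raised, describe increased conversion as unconfirmed.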